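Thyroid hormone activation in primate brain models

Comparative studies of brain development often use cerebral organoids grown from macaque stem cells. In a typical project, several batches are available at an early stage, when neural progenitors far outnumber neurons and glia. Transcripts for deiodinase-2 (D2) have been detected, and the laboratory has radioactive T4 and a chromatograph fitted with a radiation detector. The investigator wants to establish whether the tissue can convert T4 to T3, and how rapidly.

Assay a sonicate and extract the whole reaction. Sampling medium is simpler, but progenitor-rich organoids can contain active D2 and release no detectable T3. Intracellular retention is one untested explanation, and breakdown by deiodinase-3 (D3) is another. Whether macaque tissue behaves this way can be checked by running both assays on one batch. The following conditions need piloting.

1. Purify outer-ring-labeled ¹²⁵I-T4 on LH-20 on the day of use.
2. Rinse several pools per batch in cold PBS. Match ages exactly, since activity can change substantially within days.
3. Sonicate on ice in 0.1 M phosphate, 1 mM EDTA and 0.25 M sucrose. Set aside a sample for protein determination, then add dithiothreitol to 20 mM.
4. In 200 µL of this buffer, mix 50–100 µg protein, about 100,000 cpm tracer and 1–2 nM T4. Add 10 nM unlabeled T3 to shield the product, because D3 remains active after sonication.
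5. Hold reactions and tissue-free blanks at 37°C for 1–3 hours.
6. Stop with two volumes of cold methanol, centrifuge, dilute the supernatant with 20 mM ammonium acetate, and chromatograph it.

Activity equals 2 × F × S ÷ (P × t), where F is the blank-subtracted fraction of counts in T3, S is total pmol T4, P is mg protein and t is hours. Doubling corrects for label released as iodide. Average the pools within each batch, and compare rates only at equal T4 concentrations.

Confirm that formation is linear with time and protein, that less than 20% of the T4 is consumed, and that labeled iodide and T3 increase about equally. Raise the unlabeled T3 if T2 or reverse T3 appears. Tracer conversion should fall with 100 nM unlabeled T4 but largely withstand 1 mM propylthiouracil.

The result describes the tissue's enzyme capacity and does not give its hormone output in life.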